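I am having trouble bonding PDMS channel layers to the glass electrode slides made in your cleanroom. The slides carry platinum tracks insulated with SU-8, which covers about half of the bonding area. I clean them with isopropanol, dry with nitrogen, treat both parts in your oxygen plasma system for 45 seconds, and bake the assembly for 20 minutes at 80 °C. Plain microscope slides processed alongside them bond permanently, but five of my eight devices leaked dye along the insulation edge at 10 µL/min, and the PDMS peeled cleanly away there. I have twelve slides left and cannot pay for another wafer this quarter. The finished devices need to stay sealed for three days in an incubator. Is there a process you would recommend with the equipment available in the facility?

Yes, I recommend adding an aminosilane (APTES) step. Oxygen plasma bonds PDMS to glass but poorly to SU-8, which explains the clean peeling. Your good control slides show that the plasma is working.

Clean as before, plasma-treat the slide for 30 to 45 seconds, and immerse it in fresh 1 to 2% APTES in water for 20 minutes. Rinse thoroughly with water and dry with nitrogen. Plasma-treat only the PDMS, join immediately, and bake at 80 °C for an hour or two under a light weight. Leave it overnight before filling. APTES can coat the platinum, so check the electrode response afterwards.

The SU-8 step may also leave a tiny tunnel, especially if it is more than a few micrometres high. If dye still tracks along the edge while the PDMS holds on top, apply a little uncured PDMS where the step meets the outside, let it wick in, and heat-cure before it reaches the channel.

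Practise on your five failed slides with fresh PDMS. These bonds can weaken in warm liquid, so test with medium at 37 °C for four days, at twice your flow rate, before committing the twelve.

If that fails, clamp the device between screwed acrylic plates, tightened gently and evenly. Withdrawing from the outlet also reduces leakage, though watch for bubbles.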